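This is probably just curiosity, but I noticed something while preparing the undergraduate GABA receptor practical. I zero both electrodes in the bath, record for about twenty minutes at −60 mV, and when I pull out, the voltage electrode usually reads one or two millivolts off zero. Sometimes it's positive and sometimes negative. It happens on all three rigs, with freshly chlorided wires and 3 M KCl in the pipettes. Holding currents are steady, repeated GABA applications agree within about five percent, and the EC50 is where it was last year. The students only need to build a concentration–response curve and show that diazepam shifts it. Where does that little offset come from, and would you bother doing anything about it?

That is normal electrode drift, and I wouldn't do anything about it. One or two millivolts after twenty minutes is a good result.

Most of it probably arises at the pipette tip. Zeroing cancels the junction and tip potentials present at that moment, but impalement leaves a little cytoplasm or membrane on the glass and changes them slightly. The silver chloride wires also drift a little with temperature and local chloride concentration. These effects can go either way, which fits the varying sign on all three rigs.

With chloride reversing near −25 mV, you have about 35 mV of driving force, so even the full 2 mV changes the current by only about six percent. That is similar to your repeatability and much smaller than the diazepam effect at low GABA concentrations.

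Have the students note the offset when they withdraw, and investigate only if it regularly exceeds about 5 mV, starting with a fresh pipette and then the wires. The practical is ready to run as it is.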